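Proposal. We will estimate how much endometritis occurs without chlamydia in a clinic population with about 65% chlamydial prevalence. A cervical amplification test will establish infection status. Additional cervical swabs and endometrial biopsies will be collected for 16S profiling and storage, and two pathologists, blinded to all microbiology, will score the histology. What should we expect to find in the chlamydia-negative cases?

Review. Biased scoring is the obvious objection, but blinding answers it.

More troubling is that absence throughout a person is inferred from one specimen, in a population where presence is the norm. Infection that is sparse or situated elsewhere can probably escape even an excellent assay, and high prevalence makes such escapes a larger share of the negatives.

Assuming 95% sensitivity and near-perfect specificity, about 9% of your negatives will be infected, some possibly in the endometrium. Their inflammation would be credited to other bacteria, inflating your estimate.

Expect chlamydial reads in some negative women. On the limited evidence available, most are likely to be missed infections, so don't dismiss them because the diagnostic has the better detection limit. Budget for replicate, chlamydia-specific qPCR on separately extracted cervical and endometrial specimens, with blanks and double-negative women as background checks. Reclassify confirmed cases, assign endometrial status separately, and present the estimate under both the original and revised labels.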